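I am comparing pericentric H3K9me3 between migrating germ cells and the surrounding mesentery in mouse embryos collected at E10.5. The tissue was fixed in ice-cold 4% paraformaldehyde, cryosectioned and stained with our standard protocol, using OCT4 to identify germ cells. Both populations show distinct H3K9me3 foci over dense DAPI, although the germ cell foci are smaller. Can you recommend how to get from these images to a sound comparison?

You can analyse the slides you have. The known difficulty with this stain arises around E11.5, when routinely fixed germ cells can look almost negative beside normally stained somatic cells. That situation calls for post-fixing sections for 30 minutes at 37 °C and checking nuclear spreads. Your embryos are E10.5, when H3K9me3 does not need the extra fixation, and your germ cell foci are plainly visible.

Acquire all images with the same settings and without saturated pixels. Outline nuclei in the DAPI channel and classify them by OCT4. After subtracting background, measure mean H3K9me3 intensity over each whole nucleus, and again within the above-background regions that overlap dense DAPI. Compare germ cells with somatic cells from the same section, then summarise by embryo so that each animal counts as one replicate.

Describe the size of the foci separately from their intensity. Germ cell pericentromeres cluster less, so smaller foci need not mean less heterochromatin. Your standard preparation supports the straightforward reading that both populations carry pericentric H3K9me3 at this age.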